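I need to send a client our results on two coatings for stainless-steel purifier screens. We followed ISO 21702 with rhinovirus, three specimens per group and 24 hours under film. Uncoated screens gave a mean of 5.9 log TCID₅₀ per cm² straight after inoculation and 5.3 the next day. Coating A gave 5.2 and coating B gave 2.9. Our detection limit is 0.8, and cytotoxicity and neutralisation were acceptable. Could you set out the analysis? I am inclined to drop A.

The standard analysis subtracts the coated log titre from the uncoated one, and its weakness is that it measures only improvement over the substrate. If bare steel removes several logs by itself, an active coating can score zero. You would then repeat with matched plastic dishes to separate the metal's effect from decay, and add a short drying test if the metal proved active.

Your uncoated screens, however, kept their titre well, so the standard analysis applies.

1. Document the control loss. It is 5.9 − 5.3 = 0.6 log, including both natural decay and anything the steel did during incubation. That leaves no room for a large hidden substrate effect, and you need neither extra test.

2. Confirm validity. Check the spread of your baseline replicates and the recovery from incubated controls against the standard's requirements. Record the cytotoxicity and neutralisation results alongside them.

3. State the measuring range. The incubated control is 5.3 − 0.8 = 4.5 log above the detection limit, so a strong effect had room to appear. Both coated means are also above the limit.

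4. Calculate the reductions. Coating A gives 5.3 − 5.2 = 0.1 log. Coating B gives 5.3 − 2.9 = 2.4 log, or about 99.6% less recoverable virus.

5. Attach the uncertainty. For each comparison, divide each group's variance in log titre by three, add the two values and take the square root. Use this standard error to form a t-based confidence interval.

6. Report the absolute titres with the reductions, so the client can see that the control held up. Describe the effect as reduced recovery of infectious virus, since a coating may retain virus as well as inactivate it.

Dropping A is reasonable for rhinovirus under 24 hours of wet contact. If the client later wants another virus or exposure, inspect the uncoated titres afresh, because the same steel can behave differently.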